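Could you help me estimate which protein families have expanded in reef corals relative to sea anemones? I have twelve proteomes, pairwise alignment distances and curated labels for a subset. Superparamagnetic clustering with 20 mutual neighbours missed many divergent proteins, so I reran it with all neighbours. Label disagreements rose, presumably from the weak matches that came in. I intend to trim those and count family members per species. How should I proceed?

Repair the families before counting. Your rerun may have misplaced previously clustered proteins, so trimming could remove good newcomers and leave false expansions. This pattern has limited evidence behind it, so check errors separately among shared, gained and lost proteins.

Then rebuild from K=2. Lock each cluster that melts without subdividing, and carry forward only its most central member alongside the unassigned proteins. Repeat at 6, 20, 64 and all neighbours, stopping when additions become unreliable. Restore full memberships, keeping each representative's earliest assignment, and use those for your species counts.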